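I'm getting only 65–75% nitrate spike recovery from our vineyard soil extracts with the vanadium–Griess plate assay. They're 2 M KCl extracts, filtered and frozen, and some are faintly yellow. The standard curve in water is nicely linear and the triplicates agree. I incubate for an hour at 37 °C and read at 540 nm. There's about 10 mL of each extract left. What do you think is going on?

My best bet is the mismatch between your water standards and KCl samples. Strong chloride can slow colour development in this assay, and after an hour at 37 °C the reduction may be incomplete, so a rate difference looks like low recovery. Good linearity and tight triplicates wouldn't reveal that.

Run one plate with curves in both water and your extraction KCl, plus a few spiked and unspiked extracts, neat and diluted fivefold in KCl. Seal it between readings at one, two and four hours. If the KCl slope is roughly 70% of the water slope at one hour, you have your answer. Use KCl standards and blanks from then on, and read when the colour plateaus. Overnight at room temperature also works.

If recovery stays low against KCl standards but improves on dilution, suspect copper from vineyard fungicides, organic matter, especially in the yellow extracts, or spikes pushing you beyond the linear range. Dilution helps with all three. A few µM of copper can suppress the colour, probably because vanadium reduces it to Cu(I), impairing nitrate reduction and destroying the dye's diazonium precursor. To see whether yours hold enough, measure copper in a few extracts and add that much Cu(II) to a nitrate standard in KCl.

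The yellow colour itself cancels out of spike recovery, though it merits a sample blank with acid replacing the reagent. If even the water standards develop slowly, make fresh vanadium reagent, since it oxidises in air.

Standard additions are the fallback for stubborn extracts. The plate work needs under 1 mL of each, so mix well after thawing and refreeze the rest in aliquots. Rerun earlier samples rather than applying a blanket correction.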